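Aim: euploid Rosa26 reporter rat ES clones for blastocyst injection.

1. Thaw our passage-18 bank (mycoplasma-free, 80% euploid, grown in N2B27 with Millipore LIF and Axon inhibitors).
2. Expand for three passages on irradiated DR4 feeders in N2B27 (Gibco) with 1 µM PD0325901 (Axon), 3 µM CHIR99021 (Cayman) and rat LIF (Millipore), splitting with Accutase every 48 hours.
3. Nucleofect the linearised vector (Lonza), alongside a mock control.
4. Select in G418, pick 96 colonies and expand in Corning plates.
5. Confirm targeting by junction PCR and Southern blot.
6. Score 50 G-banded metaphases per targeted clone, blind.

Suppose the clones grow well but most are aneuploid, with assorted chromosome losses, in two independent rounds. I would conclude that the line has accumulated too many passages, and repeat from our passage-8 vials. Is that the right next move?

We start with a bank that was 80% euploid at passage 18 and end, twice, with mostly aneuploid clones. Ordinary sampling from that bank should give mostly normal clones, and takeover by an existing variant should give a recurring abnormality. Assorted losses suggest repeated segregation errors after thawing. Age could make the cells more susceptible, but we should first ask what they encounter along the way.

Irradiated feeders carry damaged chromosomes, but they barely divide, and banding distinguishes mouse from rat. Overspreading can mimic random losses, although the bank scored well, assuming the same preparation method. Accutase has no obvious route to missegregation. Nucleofection and G418 stress cells, and cloning adds divisions, so these remain possible contributors, but neither treatment directly targets the spindle.

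The inhibitors are present at every division. Sustained MEK inhibition can compromise genome stability, but our PD0325901 still comes from Axon, just as our LIF still comes from Millipore. CHIR99021, however, came from Axon for the bank and now comes from Cayman. We add it to support self-renewal, yet its target, GSK3, also helps regulate spindle microtubules and chromosome alignment. Rat ES cells are sensitive to its dose, so a difference in purity, salt form or stock concentration could turn a nominal 3 µM into an exposure that disturbs mitosis while colonies still grow well. Both rounds would share that exposure, and so would the younger cells.

I would hold back the passage-8 vials. I am fairly confident that blaming passage number is premature, though only moderately confident that CHIR is responsible. Let us split one passage-18 thaw between Axon and the current Cayman CHIR at 3 µM, keep everything else identical, and karyotype both after a period matching the targeting workflow, without nucleofection or selection. If losses follow the Cayman material, we retarget using Axon. If both arms deteriorate, shared culture conditions or age become more plausible, and if neither does, suspicion moves to targeting and cloning.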